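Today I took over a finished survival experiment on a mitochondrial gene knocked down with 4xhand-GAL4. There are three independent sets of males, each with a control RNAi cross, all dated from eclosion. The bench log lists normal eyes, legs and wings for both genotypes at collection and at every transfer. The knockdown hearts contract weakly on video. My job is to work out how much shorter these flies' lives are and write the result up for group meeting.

The driver makes me pause. With Stim or Orai RNAi, 4xhand-GAL4 blisters and tears wings, probably through its activity in the wing hearts, and the damaged flies may get caught in food. That can make the heart look far deadlier than it is. If I had such flies, I would repeat the experiment with every genotype clipped at eclosion and compare it with tinC-GAL4.

But these wings were inspected throughout life and stayed normal. There is no wing damage to inflate the gap, so I have no reason to start again with scissors.

I will use the records as they stand. For each set, I will draw Kaplan–Meier curves, censor any escapees, and take the control median minus the knockdown median. Then I will report the three differences, their mean and its uncertainty, with a log-rank test stratified by set. The contraction measurements will go next to the curves. If the deficit holds across sets, I will describe it as shortened life consistent with the heart defect.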